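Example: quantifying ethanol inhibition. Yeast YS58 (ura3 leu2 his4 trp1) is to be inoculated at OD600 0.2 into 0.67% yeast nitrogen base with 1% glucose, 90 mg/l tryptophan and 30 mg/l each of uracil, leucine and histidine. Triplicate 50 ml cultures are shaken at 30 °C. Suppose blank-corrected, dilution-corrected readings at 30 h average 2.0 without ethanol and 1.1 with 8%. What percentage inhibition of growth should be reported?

Corrected OD600 is roughly proportional to biomass, and it includes the cells added at the start. Growth is therefore the final reading minus the inoculum: 2.0 − 0.2 = 1.8 without ethanol and 1.1 − 0.2 = 0.9 with it. Inhibition is 100 × (1 − 0.9/1.8) = 50%. Comparing the final readings directly gives 45%, which is the reduction in final density.

The sampling time determines what this figure means. The control has made only about 3.3 doublings, which would take roughly 7 to 10 h at ordinary rates in this medium. It has probably run short of glucose or a required supplement well before 30 h, while the ethanol culture may still be catching up. The endpoint is a valid comparison of accumulated biomass, but inhibition of growth rate would have to come from readings during exponential growth.

Report that 8% ethanol inhibited net growth by 50% at 30 h, measured as the increase in OD600, and give the spread of the triplicates.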